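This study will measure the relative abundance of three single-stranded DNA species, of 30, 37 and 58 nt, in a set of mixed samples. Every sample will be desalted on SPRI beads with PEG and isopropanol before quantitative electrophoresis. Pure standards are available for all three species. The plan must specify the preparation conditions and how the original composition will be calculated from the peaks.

We will bind at 54.5% isopropanol and 7.5% PEG, then divide each measured amount by its own fractional recovery. Each 50 µl sample will receive 234 µl of beads (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol.

A seemingly ample 41% would retain most of the 58-mer while losing about nine-tenths or more of the others. Half recovery requires roughly 48% at 37 nt and 53% at 30 nt. Because bead formulations may differ, we will determine recoveries from individual standards by fluorometry and verify them on a known mixture.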